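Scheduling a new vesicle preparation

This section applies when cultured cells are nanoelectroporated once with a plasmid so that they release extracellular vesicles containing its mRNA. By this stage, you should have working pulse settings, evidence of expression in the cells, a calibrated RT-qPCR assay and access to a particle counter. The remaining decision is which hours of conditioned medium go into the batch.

1. Collect and replace medium every 4 hours from 0 to 32 hours, because vesicle mRNA can peak by about 8 hours, with no evident export delay.
2. Measure vesicle transcript copies and particles in every fraction, because cargo can fall while expression and secretion remain strong.
3. Track summed copies and summed copies divided by summed particles. Stop pooling when fractions add mainly particles, since these dilute the batch.
4. Treat 0–16 hours as provisional and remeasure for each new setup, because the evidence for that window is narrow.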